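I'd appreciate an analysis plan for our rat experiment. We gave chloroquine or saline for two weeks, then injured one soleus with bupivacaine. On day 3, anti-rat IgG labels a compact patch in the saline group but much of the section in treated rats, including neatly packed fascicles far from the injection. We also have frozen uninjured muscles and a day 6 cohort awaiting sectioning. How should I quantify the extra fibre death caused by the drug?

Those neatly packed fascicles may be alive. IgG enters any fibre whose membrane becomes permeable enough, and some fibres can recover. If that happens only with chloroquine, equating staining with death could add tens of percentage points to that group alone.

1. Section the day 3, day 6 and uninjured muscles. Label IgG, laminin and nuclei, and scan each section completely. Use neighbouring sections for H&E, embryonic myosin and dystrophin, choosing non-rat primaries and secondaries that do not recognise rat IgG.
2. Derive background fluorescence and normal fibre size from each treatment's uninjured muscles, since the drug might change the baseline.
3. With treatment concealed, split the positive fibres by appearance. This step will affect your answer most. Call them leaky if they have normal size and shape, peripheral nuclei and no infiltrate around them. Call them necrotic if cells surround or invade them, usually with a shrunken or irregular outline. Keep undamaged, regenerating and ambiguous fibres in separate tallies. Internal dystrophin cannot decide a case, because it can occur in both positive classes.
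4. For each rat, calculate 100 × class count / total fibres for the necrotic and leaky classes.
5. Measure the infiltrated area and the necrotic fibres per square millimetre inside it. The drug could raise this density too, through greater death or delayed removal.
6. Inspect the equivalent fascicles on day 6. Full-sized, IgG-negative fibres with peripheral nuclei and dystrophin at the membrane support survival. Small fibres with central nuclei and embryonic myosin indicate replacement. Loss of IgG alone fits either outcome.

The evidence for this pattern comes from one autophagy-attenuated mouse line, so let your own sections establish whether it applies to rats. Even then, survival is an inference, because the two dates use different animals.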